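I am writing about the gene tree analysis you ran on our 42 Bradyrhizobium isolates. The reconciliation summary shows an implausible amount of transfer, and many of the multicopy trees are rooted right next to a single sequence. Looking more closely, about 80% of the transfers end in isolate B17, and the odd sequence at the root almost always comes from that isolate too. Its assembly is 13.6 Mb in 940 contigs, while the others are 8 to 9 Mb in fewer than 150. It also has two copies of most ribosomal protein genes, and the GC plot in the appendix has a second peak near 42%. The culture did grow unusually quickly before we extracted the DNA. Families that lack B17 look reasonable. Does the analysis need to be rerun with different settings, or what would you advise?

B17 is almost certainly a mixed assembly, so I would remove it and rerun with the same settings. The extra 5 Mb, duplicated ribosomal proteins and 42% GC peak (Bradyrhizobium is about 62 to 65%) point to a second organism, probably a fast grower that got into the culture. Its genes are distant from all the others, so they attract the root and get explained as transfers into B17.

- Confirm it with CheckM2 or GUNC, and classify the low-GC contigs or their ribosomal proteins. Screen the other 41 assemblies at the same time.
- Rebuild the orthogroups, alignments, gene trees and species tree without B17, then root and reconcile again. Pruning its tips is a useful quick preview, but the contaminant may also have affected clustering and alignment.
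- If you need B17, separate its contigs by GC, coverage and taxonomy. Keep the Bradyrhizobium bin if it is about 8 to 9 Mb, over 95% complete and under 5% contaminated. Filtering can discard real transferred genes, so treat its transfer count cautiously.
- For a definitive genome, restreak the stock on yeast mannitol agar, pick small colonies appearing after about five to seven days, check the 16S and resequence.

Set the current transfer totals aside. After the rerun they should fall sharply, with no single isolate dominating.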